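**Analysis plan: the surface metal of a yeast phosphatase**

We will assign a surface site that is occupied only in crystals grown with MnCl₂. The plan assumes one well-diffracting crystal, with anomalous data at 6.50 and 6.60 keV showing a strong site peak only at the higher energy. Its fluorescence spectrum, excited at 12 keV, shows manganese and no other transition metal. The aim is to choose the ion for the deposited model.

A site filled by adding manganese salt may also hold zinc that nobody added, which calls for data on both sides of the zinc edge when fluorescence reveals zinc. Here the spectrum is excited at 12 keV, high enough to reveal it, and manganese is the only transition metal present. The usual confirmation is therefore sufficient. We will calculate the two anomalous difference maps with the same phases and resolution, report the rise across the manganese edge alongside the spectrum, and refine and deposit the ion as manganese.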